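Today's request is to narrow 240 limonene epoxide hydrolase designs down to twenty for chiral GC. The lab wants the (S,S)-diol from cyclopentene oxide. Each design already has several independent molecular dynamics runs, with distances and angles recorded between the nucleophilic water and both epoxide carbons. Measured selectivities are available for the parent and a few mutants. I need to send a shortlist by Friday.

Can I simply count near-attack conformations? That becomes unreliable when the reacting carbons bear bulky or conjugating groups, such as phenyls, because clashes and ring alignment can matter at the transition state without showing in the trajectories. Such a substrate would call for quantum chemical transition states. Cyclopentene oxide, though, is small and aliphatic, with no such substituents. Counting is a reasonable screen, and I'll use it.

I'll apply one set of distance and angle cutoffs to every design and count the qualifying frames leading to each product. Predicted enantiomeric excess is then (N_SS − N_RR)/(N_SS + N_RR). Comparing independent runs will show whether that estimate is stable, and the measured enzymes will provide the usual check on my setup and stereochemical assignments.

I'll favor designs with a consistent (S,S) preference and a healthy fraction of reactive frames, since an impressive ratio built on a handful of frames means little. The best twenty go to the lab on Friday, and GC will establish their actual selectivities.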